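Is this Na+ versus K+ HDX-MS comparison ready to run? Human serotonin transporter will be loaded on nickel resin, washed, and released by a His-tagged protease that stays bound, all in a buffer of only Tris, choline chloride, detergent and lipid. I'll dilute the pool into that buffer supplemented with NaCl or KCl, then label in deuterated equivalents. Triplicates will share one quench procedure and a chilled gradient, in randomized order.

Back-exchange is the usual worry, but identical quenching and chromatography in random order should make those losses comparable.

The subtler issue is diluting one purified stock into two conditions. Anything left from purification goes along, and if it affects one state more than the other, it distorts the comparison despite being equally concentrated. Imidazole does this to the serotonin transporter, raising uptake in regions such as transmembrane segment 10 in K+, but not appreciably in Na+.

That requires a leftover additive, however, and you release the protein by cleavage. No imidazole enters at any stage, the protease stays on the resin, and the stock buffer is just the background you have chosen for the experiment. There is nothing to dialyse away. Dilute the pool as planned, run your triplicates, and judge the differences against replicate error, preferably at consecutive labeling times.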